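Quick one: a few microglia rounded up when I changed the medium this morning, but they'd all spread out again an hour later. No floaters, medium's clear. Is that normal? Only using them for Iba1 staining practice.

Yes, that's normal. Microglia often round up briefly with the shift in temperature, pH and fluid flow during a medium change. Spreading out again within an hour, with clear medium and no floaters, is what healthy cells do, so go ahead with your staining.

If you need a starting protocol for Iba1, this is a standard one:

1. Fix in 4% paraformaldehyde for 10 to 15 minutes at room temperature, then wash three times with PBS.
2. Permeabilise with 0.1 to 0.2% Triton X-100 for 10 minutes, since Iba1 is intracellular.
3. Block for 30 to 60 minutes in 5% serum from the secondary antibody's host species.
4. Add anti-Iba1 overnight at 4 °C, typically at 1:500 to 1:1,000, depending on the datasheet. Leave it out of one well to check background.
5. Wash three times, then add fluorescent secondary at about 1:500 for an hour in the dark.
6. Counterstain with DAPI or Hoechst, wash and image.

Fixation preserves whatever shape they have at that moment, so for nicely spread cells, leave a few hours after feeding and avoid a cold rinse beforehand. Add solutions gently down the wall, a few wells at a time, so nothing dries out.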